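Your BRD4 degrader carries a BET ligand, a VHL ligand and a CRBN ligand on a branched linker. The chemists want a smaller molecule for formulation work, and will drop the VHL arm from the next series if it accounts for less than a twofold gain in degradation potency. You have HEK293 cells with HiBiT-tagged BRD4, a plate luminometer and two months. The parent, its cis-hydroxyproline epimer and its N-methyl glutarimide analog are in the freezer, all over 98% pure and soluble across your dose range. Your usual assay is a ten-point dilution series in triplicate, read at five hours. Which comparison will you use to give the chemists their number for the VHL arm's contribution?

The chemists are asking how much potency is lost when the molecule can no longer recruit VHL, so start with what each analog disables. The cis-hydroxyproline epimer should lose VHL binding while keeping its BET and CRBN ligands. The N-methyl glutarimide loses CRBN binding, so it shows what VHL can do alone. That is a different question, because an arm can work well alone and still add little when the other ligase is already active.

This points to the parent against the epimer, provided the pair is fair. Fairness here means that equal doses give equal free concentrations inside the cell, to well within twofold. Do we know that? Purity and solubility describe only what is in the medium, and stereoisomers of the same mass can differ in permeability or efflux. This hardly matters when an epimer is simply an inactive control. Yours remains active through CRBN, so better accumulation could make up for the missing VHL activity and make the arm look idle.

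Whether this epimer accumulates more or less cannot be worked out from the information given. It is a risk that replicates would not remove. Using the parent on both sides of the comparison avoids it, and two months should be enough to knock out VHL in your reporter line. A pool would avoid the quirks of a single clone.

I would give the chemists the parent's DC50 in VHL knockout cells divided by its DC50 in matched control cells, using your five-hour assay. Check that the N-methyl analog loses its activity in the pool, since residual VHL would shrink the ratio, and compare maximal degradation as well. Drop the arm only if the ratio is clearly below two. I am fairly confident this measures what VHL adds in these cells.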